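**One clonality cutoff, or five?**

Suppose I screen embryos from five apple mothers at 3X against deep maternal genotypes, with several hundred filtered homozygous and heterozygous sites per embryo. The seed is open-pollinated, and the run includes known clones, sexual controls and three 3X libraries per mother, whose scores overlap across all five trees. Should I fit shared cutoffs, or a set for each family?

**Best answer**

Most people would fret that 3X leaves too few sites, but you comfortably exceed the fifty needed in each class.

The more interesting issue is applying one pass mark to several groups. That goes wrong when one group's true positives score unusually low. Some apple genotypes match their own DNA so poorly, for unknown reasons, that a relative's cutoff makes their clones look outcrossed despite identical ploidy, depth and kit.

Such a mother reveals herself through her own shallow libraries, however, and yours all agree. Use shared cutoffs. Fit them by fifth-percentile quantile regression on the pooled replicates and known clones, testing coverage and control type as predictors, and treat embryos passing at both classes of site as likely clones.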